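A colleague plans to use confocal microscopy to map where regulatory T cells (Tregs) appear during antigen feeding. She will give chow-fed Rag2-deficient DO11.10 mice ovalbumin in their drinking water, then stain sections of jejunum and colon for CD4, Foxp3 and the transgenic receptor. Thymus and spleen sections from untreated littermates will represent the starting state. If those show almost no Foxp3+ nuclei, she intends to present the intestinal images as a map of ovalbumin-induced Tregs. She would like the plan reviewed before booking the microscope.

A map made this way could credit ovalbumin with cells that were there before the first drink. On ordinary chow, untreated Rag2-deficient DO11.10 mice have no Tregs in the thymus and very few in the spleen. Yet their Foxp3+ percentage among CD4+ T cells can exceed that of wild-type mice in the small intestinal epithelium and in the lamina propria of both small and large intestine. Blank lymphoid sections cannot establish a blank intestine, and even mesenteric nodes are a poor substitute.

The plan needs four changes, of which the second matters most.

1. Check the colony first, because results differ between labs. In untreated mice on the usual chow, use flow cytometry to measure the Foxp3+ percentage among live CD4+ cells carrying the transgenic receptor. Compare jejunum and colon with spleen. A clear intestinal excess reveals a background that the proposed reference slides would miss.

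2. Add littermates that eat the same chow and drink plain water. Collect the same intestinal segments from them, and stain and image these alongside the treated tissue.

3. Score each compartment separately. For every mouse, divide the number of Foxp3+ transgenic CD4+ cells by all transgenic CD4+ cells in that compartment and multiply by 100. Subtract the plain-water group's mean from the ovalbumin group's mean. Record cells per tissue area too, since a high percentage may represent few cells.

4. Describe any difference as an increase with feeding, without labeling individual cells as newly converted. If she needs to demonstrate conversion, one workable approach is to transfer sorted naive Foxp3-negative cells into congenically marked wild-type hosts and then feed antigen.

She should book the microscope for both groups and place each treated gut image beside its plain-water counterpart.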